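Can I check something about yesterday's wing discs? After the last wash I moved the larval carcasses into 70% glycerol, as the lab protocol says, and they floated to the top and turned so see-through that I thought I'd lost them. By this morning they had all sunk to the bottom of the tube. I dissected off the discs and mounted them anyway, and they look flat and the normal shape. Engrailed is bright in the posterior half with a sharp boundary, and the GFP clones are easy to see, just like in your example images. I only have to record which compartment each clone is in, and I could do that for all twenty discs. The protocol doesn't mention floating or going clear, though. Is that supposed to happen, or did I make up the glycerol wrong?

Yes, that's supposed to happen, and nothing suggests you made the glycerol wrong. Carcasses fresh from the wash are full of buffer, which is less dense than 70% glycerol, so they float until the glycerol soaks in and then sink. They turn see-through because glycerol is closer to the tissue's refractive index, so less light is scattered.

Flat, normally shaped discs with a sharp Engrailed boundary and clear clones mean the prep worked, so go ahead and use your scores for all twenty.

Next time, take sinking as the sign that they're ready to dissect. If they're hard to find, put the dish on a black background and light it from the side.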